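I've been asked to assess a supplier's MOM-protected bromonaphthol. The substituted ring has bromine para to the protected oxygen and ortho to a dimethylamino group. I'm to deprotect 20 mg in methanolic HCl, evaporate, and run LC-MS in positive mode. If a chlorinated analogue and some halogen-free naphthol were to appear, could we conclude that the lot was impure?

I would be judging the bottle by what survives a reaction. Whenever a reactive step comes before identification, it can add or subtract pieces, making one substance look like several. I remember that RNA libraries can contain false tags derived from the primer, possibly made by the very enzyme that copies the RNA.

My acid could be such a source, with the electron-rich ring as its unintended partner. The bromide would read low, the impurities high, and I might reject a good lot.

So no, we couldn't conclude that. In bromoaminocatechol ethers with this arrangement, HCl can take bromine off and can install chlorine instead, probably by reversible bromination. For a naphthol I only suspect it. I'll examine the untreated ether first, since supplier impurities should already be there in protected form. Then I'll try a portion with HBr, slowly adding 4 equivalents of acetyl bromide in dry methanol at −60 °C. After 30 minutes cold and 12 hours at room temperature, I'll evaporate to the hydrobromide. If HCl is responsible, that sample should lack the chloride peak, a 3:1 pair 44 units below the ⁷⁹Br product.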